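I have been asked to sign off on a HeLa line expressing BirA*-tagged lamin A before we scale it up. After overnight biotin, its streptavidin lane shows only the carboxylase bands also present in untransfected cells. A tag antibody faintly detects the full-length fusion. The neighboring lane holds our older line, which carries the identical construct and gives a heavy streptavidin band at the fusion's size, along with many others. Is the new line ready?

A faint fusion band can mislead when the bait accepts biotin poorly. Such a bait may carry a working ligase and label its neighbors strongly while staying pale itself. Here, though, the identical fusion labels itself heavily in the older line, so it is a good substrate. The new line also labels nothing else above background. I can take the blot at face value: this culture is producing too little labeling.

I will troubleshoot in the usual order. Expression comes first, given the weak tag signal. I will load equal amounts of both lines and compare them with the tag antibody, then stain cells to see what fraction express the fusion and whether it reaches the nuclear rim. Next I will label both lines together using one batch of biotin medium, to rule out a supply problem. If expression and supply are adequate but labeling still fails, I will check the integrated ligase for mutations.

Scale-up can wait until the fusion and its neighbors show clear labeling.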